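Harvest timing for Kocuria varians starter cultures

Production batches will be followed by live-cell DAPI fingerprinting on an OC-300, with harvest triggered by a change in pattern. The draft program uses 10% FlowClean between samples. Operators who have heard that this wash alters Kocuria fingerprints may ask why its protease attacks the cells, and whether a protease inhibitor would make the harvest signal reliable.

Neat or 10% FlowClean does slightly shift live K. rhizophila fingerprints on this sampler, even after two rinses. Protease in retained droplets is the best guess at why, but variation among cultures may contribute, so an inhibitor would be a gamble. Dilution works: 1% avoids the shift and cleans about as well as 10%.

1. Make up 10 mL FlowClean with 990 mL ultrapure water. After each measurement, flush all ports, chambers and syringes, then rinse twice with ultrapure water, because the next sample shares that path.
2. Split one K. varians culture, since it may not respond like its relative. Read a background water blank, then a few sample and blank pairs each with water, 1% and 10% washes.
3. Divide each background-corrected blank concentration by the preceding sample's concentration. Expect about 1–4% carryover, enough to make a vanished subpopulation seem to linger.
4. Compare fingerprints with the water-only set, because harvest depends on their shape. If 1% preserves them and cleans about as well as the best wash, set the harvest trigger using 1%.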